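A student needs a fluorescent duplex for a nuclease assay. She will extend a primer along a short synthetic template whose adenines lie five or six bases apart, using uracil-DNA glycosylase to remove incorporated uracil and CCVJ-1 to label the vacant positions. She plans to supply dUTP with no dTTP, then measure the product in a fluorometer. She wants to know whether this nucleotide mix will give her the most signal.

**1. In what kind of reaction does choosing plenty of dUTP backfire?**

It backfires during long, one-pot rolling circle amplification of M13mp18 with this enzyme and dye. Mixes rich in dUTP are brighter for the first 100 minutes or so, yet those containing less than 2% come out ahead in extended incubations. Anyone setting up a long rolling circle reaction should therefore compare fractions at the time they will actually collect the product.

**2. Which feature of her experiment decides whether that concern applies?**

She is copying a short template with well-separated adenines by primer extension. Uracil goes in opposite adenine, so the template fixes a small number of possible label positions, all several bases from one another. On such a template, lowering the dUTP fraction lowers the signal.

**3. What would 1% dUTP do to her product, and what should she use?**

Thymine would fill nearly every available position, leaving most duplexes without any label. She should go ahead with dUTP in place of all the dTTP, exactly as planned.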